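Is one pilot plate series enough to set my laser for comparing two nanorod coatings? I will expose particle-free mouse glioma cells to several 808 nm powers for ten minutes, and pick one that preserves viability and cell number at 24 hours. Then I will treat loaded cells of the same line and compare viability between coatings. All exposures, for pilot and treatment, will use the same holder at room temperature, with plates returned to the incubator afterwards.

Viability after irradiation reflects what the beam does alone, under the conditions of exposure, together with what the particles add. Your pilot measures the first contribution under exactly the conditions of your treatment, so its answer applies.

Trouble arises when people choose a power at room temperature and then irradiate at 37 °C, where some mouse glioma cultures are harmed by a previously tolerated setting. Your exposures never move to a warmer setup. Recovery in the incubator changes nothing, since the laser is off by then and the pilot plates recover there too.

Let every plate cool to room temperature for the same interval, and keep the medium volume, seeding density and beam position constant. Run the pilot in replicate against unirradiated wells that spend equally long on the bench. Keep your cell count, as it can reveal thinning that a viability percentage misses.

Then take a power below any decline and compare the two coatings at that setting, with the usual untreated, particle-only and laser-only wells.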